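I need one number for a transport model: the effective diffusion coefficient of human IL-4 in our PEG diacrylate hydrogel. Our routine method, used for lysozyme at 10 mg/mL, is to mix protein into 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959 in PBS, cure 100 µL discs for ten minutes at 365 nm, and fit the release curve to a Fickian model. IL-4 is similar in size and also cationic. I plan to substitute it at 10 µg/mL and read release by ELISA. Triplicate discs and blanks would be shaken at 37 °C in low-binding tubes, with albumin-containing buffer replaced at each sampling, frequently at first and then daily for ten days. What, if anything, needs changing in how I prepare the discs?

Similar size and charge suggest that IL-4 should diffuse roughly like lysozyme, provided it is still free, intact protein. Each disc would hold 1 µg, so even 1% released into a millilitre gives 10 ng/mL, ample for ELISA. Albumin and low-binding tubes address adsorption after release, and shaking with buffer replacement maintains the sink.

Before any of that, though, the protein sits through ten minutes of radical polymerisation. I estimate 22 mM initiator and 50 mM acrylate groups. Lysozyme at 10 mg/mL is about 0.7 mM, whereas IL-4 would be about 0.7 µM. Radicals can oxidise protein or graft it to the network. Damage to a few micromolar would go unnoticed with lysozyme but exceeds the entire IL-4 load. The damage need not stay constant as concentration falls, so I can't predict the fraction lost, but the lysozyme result gives me no assurance.

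Would loss matter if I normalised to the final amount released? If some molecules simply vanished and the rest were untouched, perhaps not. However, PEG-grafted IL-4 could diffuse more slowly and be recognised differently by the antibodies, and tethered protein could emerge slowly as esters hydrolyse. I could get a smooth, apparently Fickian curve with the wrong coefficient. Albumin in the release buffer arrives too late to help, and adding it to the precursor would offer uncertain protection while possibly changing the network.

Since I need a transport property of the gel, IL-4 need not be present during curing. Lysozyme can leave this network, so I expect IL-4 can enter it, although the fit requires uniform loading.

I would cure the discs without protein, wash and swell them, then soak them in IL-4 in albumin-containing buffer. Once a doubled soak gives no more total release, I would run the planned measurement and fit it using the swollen dimensions.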